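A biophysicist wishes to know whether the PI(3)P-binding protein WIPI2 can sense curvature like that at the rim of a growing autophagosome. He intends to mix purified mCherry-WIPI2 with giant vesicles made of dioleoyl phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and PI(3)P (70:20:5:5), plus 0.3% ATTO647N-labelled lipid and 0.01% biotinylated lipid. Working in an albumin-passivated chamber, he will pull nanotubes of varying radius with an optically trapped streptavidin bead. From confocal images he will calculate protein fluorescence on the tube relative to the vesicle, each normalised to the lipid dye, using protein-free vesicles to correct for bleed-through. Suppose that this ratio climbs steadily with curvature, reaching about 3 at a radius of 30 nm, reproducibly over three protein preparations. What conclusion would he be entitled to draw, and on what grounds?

My first question is whether WIPI2 could simply be following PI(3)P into the tube. That would require the lipid itself to become about threefold enriched, which takes roughly 1 kT per molecule. With a bending modulus near 20 kT, a lipid area of about 0.7 nm² and a 30 nm radius, I estimate only around 0.1 kT for a lipid of plausible shape. That gives enrichment of roughly ten percent, or a little more for a protein binding two PI(3)P molecules. This fluid dioleoyl mixture is also far from demixing, so I see no collective effect to amplify it. If bound WIPI2 carries PI(3)P into the tube, that is still sorting driven by the protein.

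I also wonder about the denominator, since dye exclusion or polarisation effects could inflate the ratio. But the dye would have to lose two thirds of its signal, whereas single lipids sort weakly, and polarisation should mostly give a modest offset between tube and vesicle. Neither would produce a steady climb to 3.

I would therefore accept that WIPI2 senses positive membrane curvature under these conditions. Tube and vesicle form one continuous membrane in the same protein solution, the lipid signal corrects for membrane area, bleed-through is accounted for, and the enrichment is graded, reproducible and too large for lipid sorting. He can say that WIPI2 is about three times denser at a 30 nm radius than on nearly flat membrane. This supports a preference for the autophagosome rim, which is probably more curved still, although it does not establish the mechanism or show that curvature determines its location in cells.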